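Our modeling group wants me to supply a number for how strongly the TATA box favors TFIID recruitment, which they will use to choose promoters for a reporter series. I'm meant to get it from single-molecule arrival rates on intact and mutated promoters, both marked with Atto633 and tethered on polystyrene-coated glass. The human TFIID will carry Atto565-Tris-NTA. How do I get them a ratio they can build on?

Their promoter choices depend on my arrivals being arrivals on DNA. With these labels I can't assume that, because Atto633 appears to draw in the labeled TFIID. Both templates carry it, and an extra rate added to both sides of a ratio doesn't cancel. It pulls the ratio toward one and would make the TATA box look less important. Off-DNA background would miss it entirely.

I'll therefore make both templates with a unique NdeI site in the dye primer and the anchor at the opposite end. In each chamber I'll record positions, cut off the labeled tip of about ten nucleotides, wash, and only then introduce TFIID. I'll calculate arrival rates at the stored coordinates, subtract the surface rate from each, and divide intact by mutant.

Cutting takes off around 95% of the dye. That figure doesn't tell me how much false binding goes away, so I won't use it as a correction factor. Arrivals that persist on the mutant can be real DNA binding and belong in the denominator. The modelers will get the ratio from digested templates.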